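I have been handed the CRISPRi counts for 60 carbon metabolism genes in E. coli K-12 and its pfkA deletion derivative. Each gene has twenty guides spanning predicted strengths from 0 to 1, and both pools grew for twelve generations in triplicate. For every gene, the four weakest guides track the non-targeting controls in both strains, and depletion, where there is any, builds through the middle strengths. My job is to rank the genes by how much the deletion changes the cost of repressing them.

Area between the fitness curves is the natural ranking. Is there anything here that it would hide?

It fails when a gene is so sensitive that even weak guides deplete it heavily. Both strains then sit near the floor over most of the range, and averaging dilutes whatever gap survives at the weak end. That calls for also comparing fitted fitness at zero strength and merging the hit lists. But my weakest guides behave like the controls for every gene in both backgrounds. These curves start together and fall where I have good coverage, so an intercept comparison would add little. Area will do.

I will express fitness as log2 fold change relative to non-targeting guides and fit a sigmoid against strength for each gene in each strain. The score is the mean of the deletion curve minus the parent curve from 0 to 1, with negative values meaning that repression costs the deletion strain more. A paired bootstrap including replicate variation will give 95% intervals. Then I will adjust for multiple testing and send the ranking.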